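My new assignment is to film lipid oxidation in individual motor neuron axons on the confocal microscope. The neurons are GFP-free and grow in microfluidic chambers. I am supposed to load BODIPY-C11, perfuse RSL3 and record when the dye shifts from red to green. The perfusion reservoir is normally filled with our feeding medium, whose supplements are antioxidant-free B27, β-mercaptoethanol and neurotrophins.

An uneventful movie could simply mean that I kept perfusing a protectant. β-Mercaptoethanol can mask RSL3-induced ferroptosis despite antioxidant-free B27, and targeting GPX4 directly does not get around that.

I will image sister chambers with and without the thiol, flushing it from the omission group's channels and tubing and leaving it out of their dye and drug solutions. Each condition gets a vehicle control to check axon health and a 1 µM ferrostatin-1 control. Onset times will come from the thiol-free chambers. Not every lab sees protection, so the pairing checks it on our rig.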